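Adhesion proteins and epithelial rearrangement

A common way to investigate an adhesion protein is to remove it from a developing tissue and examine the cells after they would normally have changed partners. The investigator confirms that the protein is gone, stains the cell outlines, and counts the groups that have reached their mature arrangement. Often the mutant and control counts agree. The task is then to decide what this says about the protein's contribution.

Calling the protein dispensable would confuse tolerance of uniform loss with lack of influence. A contest between junctions can depend on their relative adhesion, which may survive removal from every cell. Counting more mutants cannot reveal this.

The informative experiment places mutant cells beside normal ones. Produce small, marked clones carrying the same allele, and classify each group by where those cells lie: in the pair losing contact, the pair gaining it, or the enclosing cells. Distinguish one mutant partner from two. This classification matters most, because one configuration may fail more often than not while another is barely affected. Include the enclosing cells even if the central junction lacks the protein, since it may act at the perimeter.

After controls finish, calculate each class's fraction of unexchanged, stalled, or missorted groups. An excess over both internal wild-type groups and uniform mutants suggests sensitivity to differences between neighbors.

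This reasoning rests on limited evidence from the fly retina. Check it in your tissue by asking whether the sensitive positions match the protein's distribution.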